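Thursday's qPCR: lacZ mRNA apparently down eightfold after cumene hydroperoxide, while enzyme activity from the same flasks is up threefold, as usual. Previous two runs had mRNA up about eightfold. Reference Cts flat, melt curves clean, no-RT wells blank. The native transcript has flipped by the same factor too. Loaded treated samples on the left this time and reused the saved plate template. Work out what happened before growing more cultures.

Almost certainly the saved template has labeled my treated wells as controls and my controls as treated. I changed the loading order, and eightfold down is exactly the reciprocal of the usual eightfold up. Swapping the groups changes the sign of the delta delta Ct from minus three to plus three, which would flip both transcripts while leaving the reference, melt curves and no-RT wells looking perfect. The normal enzyme induction says the cultures responded as usual.

To check, I'll open Thursday's run and compare the well assignments with what I actually loaded. If the template has untreated samples on the left, and the left-hand wells have target Cts about three cycles earlier than those on the right, that settles it. I'll keep the original file, relabel a copy, confirm that untreated is the calibrator and recalculate. Both transcripts should come out about eightfold up, and the run can count as my third replicate, with the correction and the loading record noted in my notebook.

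If the labels turn out to be right, the next suspect is the analysis, with treated selected as the calibrator or the subtraction reversed in the spreadsheet. Working one pair through by hand from the raw Cts will expose that. Failing that, I probably swapped tubes during RNA extraction or cDNA synthesis. I can rerun the existing cDNA alongside a treated and untreated pair from an earlier experiment, then make fresh cDNA from Thursday's RNA if it still looks reversed. Only if the reversal persists in the RNA would I repeat the experiment, since I couldn't justify relabeling those tubes just because the answer looks backward.

There's no need for new cultures now. The gap between eightfold mRNA and threefold activity is also unremarkable, because stable, pre-existing beta-galactosidase dampens the fold change, and the peroxide may also inactivate some enzyme or slow its translation. I'll report both and use the mRNA for the size of the induction. For future runs, I'll save the template with cycling conditions and targets only, and enter sample names from that day's plate map.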